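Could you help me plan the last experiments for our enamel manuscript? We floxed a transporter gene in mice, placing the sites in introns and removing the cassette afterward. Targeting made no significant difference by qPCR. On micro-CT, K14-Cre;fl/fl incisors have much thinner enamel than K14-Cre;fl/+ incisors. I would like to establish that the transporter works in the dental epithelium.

Breed fl/fl mice lacking Cre first. Scan their incisors alongside your two groups and wild types of the same age, and stain their ameloblasts for the transporter.

Despite your design and qPCR, the insertions alone could nearly abolish protein everywhere, and only looking will tell you. Your present comparison would mistake that for an epithelial effect.

If enamel and protein are intact, proceed with the K14-lineage claim. If enamel is partly reduced, claim only the additional loss. If it is equally thin, report a body-wide hypomorph and try epithelial rescue to locate the requirement.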